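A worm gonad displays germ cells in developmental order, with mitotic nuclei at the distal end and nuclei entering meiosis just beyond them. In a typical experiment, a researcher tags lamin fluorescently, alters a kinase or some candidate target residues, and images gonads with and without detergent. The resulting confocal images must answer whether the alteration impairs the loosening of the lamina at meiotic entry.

Consider where the light comes from. Mean rim intensity is approximately R = B + gL, and mean interior intensity is I = B + gN. Here B is background, g is detection efficiency, and L and N are the local lamin concentrations.

Detergent washes away soluble and weakly held lamin, so what survives reports resistance. Residual phosphorylation may leave lamin removable even though it stays at the rim in an intact cell. Extraction can therefore give the same answer for a partial mutant and wild type.

To distinguish them, recover L/N from unextracted gonads. Subtracting B and dividing cancels g:

Q = (R − B)/(I − B) ≈ L/N.

This requires an interior above background and a single equatorial plane, because projection adds rim light to I.

Inward movement lowers Q. Referencing each gonad to its own baseline gives:

D = mean transition-zone Q/mean mitotic Q.

Normal redistribution thus yields D below 1, and failure pushes D toward 1. Compare genotypes with gonads as replicates, alongside extraction. Few mutants support D's extra sensitivity, so judge it against your own controls.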